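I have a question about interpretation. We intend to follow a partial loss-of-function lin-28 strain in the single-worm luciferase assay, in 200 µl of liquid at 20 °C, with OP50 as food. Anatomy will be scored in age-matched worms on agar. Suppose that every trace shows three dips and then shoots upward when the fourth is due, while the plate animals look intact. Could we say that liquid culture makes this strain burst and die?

No, because your signal and your anatomy would come from different animals in different environments. An indirect readout tells you that something changed, and specimens kept elsewhere can't tell you what, since they may never undergo that change. Intact worms on agar would fit any injury confined to the wells. Bursting does increase luminescence, but choosing it on that basis could blame the wrong tissue, exaggerate mortality and drop a molt from your count.

The position of your rise suggests another reading. When a rise takes the place of a molting dip, the animal may have failed to shed its pharyngeal cuticle. That happens in lin-28; lin-46 doubles in liquid, though they look normal on agar. Partial lin-28 loss can give the same trace, but the source of the light is unknown, and your strain needs its own anatomical confirmation.

End a run after the rise and retrieve the worms, keeping their well numbers. Include any with normal traces. With differential interference contrast optics, check the vulva for extruded tissue and the body for retained late-stage embryos, which would argue against immediate death. Above all, examine the head for old cuticle held by the mouth plug, or a partly torn-out pharynx.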